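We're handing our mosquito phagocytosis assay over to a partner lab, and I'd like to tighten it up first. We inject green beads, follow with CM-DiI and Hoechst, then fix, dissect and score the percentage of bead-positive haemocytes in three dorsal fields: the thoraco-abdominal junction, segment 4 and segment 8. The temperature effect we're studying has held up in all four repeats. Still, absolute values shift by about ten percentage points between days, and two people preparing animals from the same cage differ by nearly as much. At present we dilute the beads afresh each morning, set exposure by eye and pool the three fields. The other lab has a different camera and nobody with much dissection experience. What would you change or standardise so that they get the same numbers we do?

I'd standardise bead delivery and dissection first, because the gap between people using the same cage points to handling or scoring. To find out which, have both score the same blinded images. If they agree, cross who injects with who dissects on one batch.

1. Fix the dose. Share one bead lot, vortex and sonicate before diluting, and check each morning's concentration by counting. Resuspend before every needle loading, and inject a set volume at one site with a displacement injector, checking the delivery in oil.
2. Fix the timing and animals. Specify age, sex, feeding, rearing density and anaesthesia, and stagger injections so that every interval is identical. Log actual temperatures, including during labelling, and make CM-DiI just before use.
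3. Score the three fields separately. Regions may differ in uptake and cell number, so pooling makes the result depend on how many cells each retains. Define fields by landmarks and size in micrometres, record positive and total cells, and combine regions with fixed weights. Check whether your old images look steadier this way.
4. Image the junction through the dorsal cuticle of the chilled, intact animal, before fixing and dissecting for segments 4 and 8. Torn flight muscle takes up CM-DiI and hides nearby haemocytes, so the cells you can score there may depend on who dissects. Whether that shifts your percentage is uncertain, so score a few animals before and after dissection. If you can't resolve beads inside cells through the cuticle, drop that field in both labs.
5. Stop setting exposure by eye. Have each lab lock its own settings against a shared reference slide, keeping single beads clear of background and unsaturated. Match the numerical aperture and z spacing as closely as possible.
6. Write down the scoring rule. I'd require a nucleus, CM-DiI labelling and at least one bead inside the cell outline in individual slices. Supply annotated examples, including rejects.
7. Train the dissectors with a visit or video and 20 to 30 practice animals each, and define when to reject a mount. If dissection remains unreliable, they could image the junction and then send you fixed animals.

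Before starting, exchange images, then slides, then run the whole assay in parallel, aiming for agreement within perhaps five points. Some offset will probably remain, so have every operator run both temperatures each day, and make the temperature difference your main comparison, with the animal as the unit and day as a block.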